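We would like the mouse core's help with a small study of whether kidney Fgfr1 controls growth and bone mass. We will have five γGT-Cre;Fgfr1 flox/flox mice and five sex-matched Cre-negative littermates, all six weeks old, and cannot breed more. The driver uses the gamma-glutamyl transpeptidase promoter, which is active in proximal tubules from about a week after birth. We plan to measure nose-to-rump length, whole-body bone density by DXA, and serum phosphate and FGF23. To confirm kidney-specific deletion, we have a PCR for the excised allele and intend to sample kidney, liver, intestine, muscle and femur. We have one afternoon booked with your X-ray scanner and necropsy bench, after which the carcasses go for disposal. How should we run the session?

Suppose we finish the afternoon with shorter mutants, lower bone density and an excision band only in kidney. What would have to be true for that to mean the kidney controls growth?

Nose-to-rump length adds together the skull, the number and height of the vertebrae, and the curve of the spine. It could fall because the skeleton was built differently, with postnatal growth quite normal. DXA divides mineral by projected area, so smaller bones also read as less dense even when their material is unchanged. Those two results could therefore be one size effect counted twice.

Would a tubule driver plausibly alter the skeleton directly? Being active in kidney from a week after birth does not exclude a brief earlier spell elsewhere, and excision is permanent. I know from developmental biology that Fgfr1 matters for somite formation, the face, and hypothalamic and pituitary development. I don't know that this driver acts there, so it is only a risk, but your panel could miss it. Femur comes from a different embryonic lineage than the spine and face, and nothing from the head is sampled. Muscle offers only a partial check on the somites.

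Widespread or germline deletion worries me less, because your existing tissues would reveal it. Age and sex are already matched. Five pairs will miss small effects, but nothing we do that afternoon changes that. Disposal is the one loss we can prevent, and you cannot breed replacements.

So let's measure length and run DXA as planned, saving a whole-animal image with the skull, spine and tail laid straight, then collect serum and your listed tissues. Add hypothalamus, pituitary and a piece of tail vertebra to the excision PCR, taking kidney last with clean instruments for each sample. Then freeze the labelled carcasses, with the spine and other femur intact, instead of discarding them. That leaves vertebral shape and true bone volume open to micro-CT. I am fairly sure this small effort is worthwhile, because otherwise a positive result could not be assigned to the kidney with much confidence.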